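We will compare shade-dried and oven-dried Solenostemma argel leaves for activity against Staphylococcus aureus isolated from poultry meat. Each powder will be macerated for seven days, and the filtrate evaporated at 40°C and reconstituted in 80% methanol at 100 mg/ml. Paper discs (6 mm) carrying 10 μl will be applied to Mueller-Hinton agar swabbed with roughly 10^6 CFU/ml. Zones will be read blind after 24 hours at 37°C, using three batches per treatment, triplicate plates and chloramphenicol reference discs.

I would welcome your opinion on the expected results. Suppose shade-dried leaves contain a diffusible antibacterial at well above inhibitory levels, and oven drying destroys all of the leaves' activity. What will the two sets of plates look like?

The shade-dried discs should be surrounded by clear zones of inhibition in all three batches. The oven-dried discs should show no zone, with the lawn growing up to the paper, recorded as 6 mm if the disc is included in the diameter. Chloramphenicol should give similar clear zones on both sets, provided the isolate is susceptible.

Each disc receives 1 mg of extract. On your assumption, the active compound from shade-dried leaves will diffuse outward and prevent growth wherever it is still above the inhibitory concentration as the lawn develops. The exact diameter cannot be predicted, since it depends on potency and mobility in agar. Oven-dried extract supplies the same mass without the activity, although its pigments may stain the agar.

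The one ingredient that might be suspected of producing a zone on both sets is the 80% methanol. However, each disc carries only 8 μl of methanol, roughly 6 mg, and much of that evaporates during loading and handling. Methanol is a weak antibacterial, needing sustained concentrations of at least several percent to stop S. aureus growing. Even if none evaporated, spreading through the agar within 1 cm of the disc centre, a little over 1 ml, would dilute it to below 1%, and it would keep dispersing from there. Any higher concentration directly under the paper is brief. It should therefore neither create a measurable halo around the oven-dried discs nor appreciably enlarge the others. Both treatments also receive the same solvent, so it could not explain a difference between them.

With blind reading and independent batches, the design is well suited to showing this contrast. Average the triplicate plates within each batch, and report the three shade-dried zone diameters against no detectable inhibition after oven drying.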